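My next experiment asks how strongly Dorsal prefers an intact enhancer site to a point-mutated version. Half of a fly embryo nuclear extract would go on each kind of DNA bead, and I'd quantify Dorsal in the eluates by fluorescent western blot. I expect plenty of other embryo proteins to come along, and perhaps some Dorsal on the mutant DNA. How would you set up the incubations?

The readout is an antibody against a protein you already know, and that makes one incubation per bead type the right design. The other embryo proteins won't register in a specific Dorsal band, and signal from the mutant beads is half of the comparison you want.

Background and control binding become hazards when you must pick an unidentified factor from a mass spectrometry list and discard whatever appears in the control. For that job, I'd try out moving each supernatant onto fresh beads of the opposite kind. In your experiment, doing so would strip much of the Dorsal from the extract before it reached the mutant DNA, making the preference look larger than it is. Both sites must see the same input.

Prepare one mixture of extract and poly(dI-dC), then divide it between beads matched for volume and DNA loading. Use the same incubation time, washes and elution for each. Include bare beads and an input dilution series to check nonspecific binding and linearity. Run this single pass on independent extracts and compare the Dorsal band intensities directly.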